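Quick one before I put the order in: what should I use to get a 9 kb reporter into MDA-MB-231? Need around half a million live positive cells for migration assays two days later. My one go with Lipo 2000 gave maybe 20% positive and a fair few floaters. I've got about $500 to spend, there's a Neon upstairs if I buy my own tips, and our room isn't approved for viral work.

I'd buy the 100 µL Neon tips, since electroporation is your best bet for a 9 kb plasmid in these cells. Check that a small kit with buffers fits your $500, or ask to split one with the lab upstairs.

1. Use endotoxin-free DNA at 1 to 3 µg/µL and cells at 70 to 80% confluence.
2. Wash in PBS and resuspend in Buffer R, allowing 1.5 million cells and about 10 µg DNA per tip. Keep DNA within 10% of the volume, and prepare a little extra to avoid bubbles, which cause arcing.
3. Start at 1400 V, 10 ms and 4 pulses. Run a pilot that includes 100 V either side, and choose by the number of live positive cells at 48 hours.
4. Transfer straight into warm, antibiotic-free complete medium and change it the next morning.
5. Pool two or three shots for the experiment. Assuming 50% survival and 40% positive, three million cells gives you 600,000 positives before any growth. Double that if you'll sort.

Include a control plasmid electroporation in the migration assay, because both the pulse and the DNA can affect motility.

If the tips are too expensive, get a small vial of Lipofectamine 3000. Start with 2.5 µg DNA, 5 µL P3000 and 3.75 or 7.5 µL lipid per well of a six-well plate, changing the medium after four to six hours. Even at 20% positive, two 10 cm dishes should cover you, provided you can sort or score only the positive cells.

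Lipofection can trigger apoptosis, so if floaters persist, try the caspase inhibitor Q-VD-OPh at 100 µM from 20 minutes before adding complexes until harvest, then wash it out. Pilot it against matched DMSO, since it may not raise your yield of live positives and could affect migration.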